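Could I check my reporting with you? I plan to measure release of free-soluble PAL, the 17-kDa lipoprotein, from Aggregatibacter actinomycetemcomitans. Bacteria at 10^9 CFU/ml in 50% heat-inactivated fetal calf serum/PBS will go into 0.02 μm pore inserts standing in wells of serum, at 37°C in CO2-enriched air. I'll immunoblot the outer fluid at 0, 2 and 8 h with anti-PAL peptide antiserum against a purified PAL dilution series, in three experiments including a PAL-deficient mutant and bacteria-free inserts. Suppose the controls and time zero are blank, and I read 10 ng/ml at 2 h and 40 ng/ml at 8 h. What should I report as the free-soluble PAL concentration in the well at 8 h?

Let's follow what has to happen for a band to appear. PAL must leave the bacteria, cross a 20 nm pore and be recognised at about 17 kDa. The blank mutant supports the band's identity, the bacteria-free inserts exclude a serum band, and the blank time zero argues against immediate carry-over.

We should first ask whether vesicles could supply the signal. Outer membrane vesicles are generally tens to hundreds of nanometres across, so an intact insert should retain nearly all of them, and the few at the very smallest sizes are unlikely to account for much of the reading. Because PAL is lipidated, what crosses may be in small complexes or associated with serum carriers. That fits free-soluble in the operational sense of passing the filter, provided we don't claim that it is monomeric or that we know how it was released.

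Next we can consider the calibration. Serum adds a heavy protein load that can affect migration and transfer, so the purified standards should be diluted in the same medium as the well fluid. Albumin runs far above 17 kDa, however, and nothing given suggests a large bias at the PAL band. With the sample inside the standards' range, we can treat the value as having ordinary semiquantitative blot precision.

Finally, PAL may still be crossing the membrane, so the insert could hold a higher concentration than the well. That would matter for total release or a release rate, but we are asking about the well, which we sampled directly. The 8 h reading already includes what accumulated earlier and remains there, so we neither add nor subtract the 2 h value.

We should report approximately 40 ng/ml free-soluble PAL in the well at 8 h, about 2.4 nM, defined as PAL passing a 0.02 μm membrane and estimated by immunoblot against purified PAL.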